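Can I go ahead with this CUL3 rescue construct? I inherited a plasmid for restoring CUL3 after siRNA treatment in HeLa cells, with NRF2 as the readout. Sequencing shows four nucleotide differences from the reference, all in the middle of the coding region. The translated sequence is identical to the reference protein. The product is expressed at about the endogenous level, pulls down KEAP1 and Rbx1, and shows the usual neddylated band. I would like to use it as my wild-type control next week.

Adaptor binding, Rbx1 binding and neddylation show that a cullin ligase assembles, but none of them shows that it captures substrate. That gap matters when the cullin has an amino acid substitution. Even a mild replacement away from the known interfaces can pass all three checks while weakening the adaptor's hold on its target. For such a protein, you would measure adaptor–substrate binding in its presence and ask whether cells carrying it still respond to ligase depletion.

Your translation matches the reference, though. The four differences are synonymous, so the plasmid encodes ordinary CUL3 and there is no altered scaffold to investigate. Silent changes can affect how much protein is made, and you have already checked that.

Use it as your wild-type control. Run control siRNA, CUL3 siRNA with empty vector, and CUL3 siRNA with the construct, then blot for NRF2, CUL3 and a loading control. As in any rescue, confirm that the construct escapes your siRNA. Those four changes may have been introduced for that purpose.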